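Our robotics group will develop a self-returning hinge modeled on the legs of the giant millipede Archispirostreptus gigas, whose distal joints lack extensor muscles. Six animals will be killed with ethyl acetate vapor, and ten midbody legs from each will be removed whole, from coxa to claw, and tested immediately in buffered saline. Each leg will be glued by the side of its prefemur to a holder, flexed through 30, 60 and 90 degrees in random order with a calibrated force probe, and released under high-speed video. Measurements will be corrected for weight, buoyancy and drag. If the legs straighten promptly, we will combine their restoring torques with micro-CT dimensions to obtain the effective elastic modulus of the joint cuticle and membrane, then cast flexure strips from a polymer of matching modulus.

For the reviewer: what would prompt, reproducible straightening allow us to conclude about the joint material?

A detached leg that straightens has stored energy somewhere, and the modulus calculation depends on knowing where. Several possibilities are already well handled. The distal joints have no extensors, weight, buoyancy and drag are corrected for, and detachment removes pressure from the trunk. But does it remove pressure within the leg? A whole leg is a tube of hemolymph, closed at the claw, whose only outlet is through the coxa. If that passage is narrow, flexion could pressurize the fluid, which would push the joints straight on release. That return could be just as prompt and reproducible as elastic recoil, and the calculation would credit a hydraulic torque to cuticle and membrane. A solid strip matched to that modulus would copy a property the material may not have.

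Straightening would therefore show passive extension independent of the trunk, without establishing that the joint material supplies the return. Before any polymer is chosen, the authors should retest legs with the coxa removed, then isolate single joints by cutting both adjoining segments at mid-length and leaving the ends open. Marked slowing would point to hydraulics. Only torque that persists in an open joint should be considered for a modulus.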